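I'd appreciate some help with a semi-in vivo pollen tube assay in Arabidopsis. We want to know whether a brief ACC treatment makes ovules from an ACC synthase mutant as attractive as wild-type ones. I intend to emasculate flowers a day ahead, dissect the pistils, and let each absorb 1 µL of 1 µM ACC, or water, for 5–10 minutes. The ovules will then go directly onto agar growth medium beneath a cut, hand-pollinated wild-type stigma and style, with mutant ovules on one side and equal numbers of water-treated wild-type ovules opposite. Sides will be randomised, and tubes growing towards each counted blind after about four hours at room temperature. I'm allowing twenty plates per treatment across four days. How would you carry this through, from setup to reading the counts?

Let's first ask whether transferred ACC could attract tubes by itself. We apply only 1 pmol per pistil, and the ovules carry a fraction of that. Free ACC spreads roughly several millimetres through agar in four hours, diluting it and flattening any gradient between nearby groups. Direct attraction would require extraordinary potency, so it is unlikely. A mock transfer of ACC without ovules would check it cheaply.

We emasculate a day ahead, then pollinate the wild-type stigmas, cut the styles and lay them on medium. After the 5–10 minute treatment, we place undamaged ovules at equal distances from the cut end, with micropyles similarly oriented, using separate tools for ACC and water. We run five plates per treatment daily in a humid chamber. At about four hours, we check that tubes have grown far enough to choose, then score them by a fixed approach criterion.

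For each plate, we divide tubes heading towards mutant ovules by tubes heading towards either group, and compare treatments with plate as the unit and day as a block. If the mutant attracts poorly, water should give a share below 50%. A rise with ACC indicates rescue, and a confidence interval tightly around 50% supports wild-type attractiveness. We can proceed as planned.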